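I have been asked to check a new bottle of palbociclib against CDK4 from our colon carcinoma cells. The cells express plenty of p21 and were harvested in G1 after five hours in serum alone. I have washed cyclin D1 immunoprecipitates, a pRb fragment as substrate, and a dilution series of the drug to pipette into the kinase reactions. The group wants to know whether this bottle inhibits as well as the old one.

A washed immunoprecipitate reports what the recovered kinase can do under the conditions in the reaction tube. That matters when living cells receive palbociclib. Washing should remove the drug, and treatment appears to leave active cyclin D1-CDK4 free of p21. The cyclin pull-down can then keep its activity and T172 phosphorylation while both fall in a p21 pull-down, so I would need both, plus cellular phospho-pRb.

My cells never saw the drug, though. It goes in after the last wash and stays throughout the reaction. Every tube starts with the same complexes, so the ordinary activity comparison answers the question.

I will divide one pool of beads equally, add vehicle or matching dilutions from each bottle, and hold ATP, solvent and reaction time constant, staying within the linear range. After subtracting a control IgG background, I will divide each signal by the vehicle signal and compare the two curves. Lower substrate phosphorylation means inhibition here, and matching curves mean that the bottles perform alike. I do not need a p21 pull-down.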